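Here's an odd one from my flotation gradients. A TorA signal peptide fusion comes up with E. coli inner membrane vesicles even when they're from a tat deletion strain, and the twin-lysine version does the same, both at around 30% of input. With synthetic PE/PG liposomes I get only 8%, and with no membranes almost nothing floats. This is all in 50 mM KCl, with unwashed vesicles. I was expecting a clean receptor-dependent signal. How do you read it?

Most likely you're seeing Tat-independent binding of the signal peptide to the membrane. Tat precursors are known to bind lipid without needing the twin arginines, and at native TatBC levels this can easily swamp the receptor signal.

The 8% on liposomes doesn't exclude lipid binding. Yours lack MPIase, an inner membrane glycolipid that appears to recruit both twin-arginine and twin-lysine precursors before TatC checks the signal, which would fit your pattern well. They also lack cardiolipin and may offer a different surface area. The other good candidate is sticking to peripheral proteins or ribosomes, which unwashed vesicles and low salt both encourage. Free aggregates are unlikely, given your blank.

To separate these, wash the deletion vesicles with 0.5 to 1 M KCl, return them to assay buffer, and float them beside unwashed vesicles and E. coli polar lipid liposomes at equal phospholipid. A drop after washing implicates peripheral material, while liposomes approaching 30% implicate bulk phospholipid. If neither happens, suspect MPIase, which commercial extract won't reliably supply, and test MPIase-depleted vesicles or liposomes with about 5% purified MPIase. Repeat at 200 to 300 mM KCl to see how much background is electrostatic, and include cargo without the signal peptide.

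For a TatBC receptor signal, use washed vesicles from a TatABC overproducer, low nanomolar precursor and about 1 mg/mL BSA. Count only binding above both the deletion and twin-lysine controls. If that window stays small, switch to photocrosslinking from the signal peptide to TatC.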